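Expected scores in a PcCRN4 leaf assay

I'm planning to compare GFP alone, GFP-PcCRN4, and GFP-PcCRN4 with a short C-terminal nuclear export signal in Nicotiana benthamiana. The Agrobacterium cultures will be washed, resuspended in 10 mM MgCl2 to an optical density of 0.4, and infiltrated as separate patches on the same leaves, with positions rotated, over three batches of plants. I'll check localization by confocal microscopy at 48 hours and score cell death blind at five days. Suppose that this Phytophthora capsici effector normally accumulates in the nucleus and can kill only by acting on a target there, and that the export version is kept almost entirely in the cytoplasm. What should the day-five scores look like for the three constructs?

Agrobacterium delivers T-DNA to the cells of each infiltrated patch, which then make the protein for several days. A nuclear export signal recruits the exportin CRM1, which returns the fusion to the cytoplasm whenever it enters the nucleus. This lowers the nuclear concentration, so an effector whose only lethal target is nuclear loses most of its access to that target.

Because export does not prevent entry, a little of the fusion will still pass through the nucleus. That could preserve full killing only if trace amounts were enough to saturate the response. With a protein that normally accumulates there now kept almost entirely outside, the more likely consequence is, at most, some weak or late damage.

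At five days, GFP alone should score at or near zero, with green tissue or slight yellowing from infiltration. Washed bacteria at an optical density of 0.4 do not ordinarily cause necrosis in this plant. GFP-PcCRN4 should score high, with collapsed, necrotic tissue in most patches. The export version should score close to GFP alone, with most patches healthy and perhaps a few showing flecks of cell death.

Severity may vary with leaf age and plant batch, but your shared leaves and rotated positions spread that variation across the constructs. The ranking should hold in all three batches, with GFP-PcCRN4 well above the other two and the export version equal to or slightly above GFP.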